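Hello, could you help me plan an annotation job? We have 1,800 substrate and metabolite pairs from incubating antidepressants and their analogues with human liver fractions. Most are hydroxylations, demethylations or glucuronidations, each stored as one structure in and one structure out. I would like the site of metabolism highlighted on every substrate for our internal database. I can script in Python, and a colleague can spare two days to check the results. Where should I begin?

Build your labels on maximum common substructure (MCS) alignment, and do not swap mappers without testing. Your pairs lack the oxygen and glucuronic acid donors. RXNMapper can draw on the drug's own atoms to supply those additions, so untouched positions light up. This probably underlies its shortfall of nearly twenty points in exact labels. LocalMapper is a reasonable alternative, being about level with MCS.

After standardising charges and tautomers, sort pairs by heavy-atom count and containment. For additions, highlight the atom gaining a neighbour. For demethylations, highlight the departing carbon. Send pairs that are neither simple additions nor simple losses for manual review, and leave out multistep changes, simultaneous changes and chiral inversions. Add symmetry equivalents and save the rule behind each label.

Have your colleague independently mark about 140 random pairs, enough for a five-point margin at 90% accuracy. This matters because the mapper ranking comes from a single collection. Score exact, partial and neighbour-only hits separately, as simple overlap flatters RXNMapper, and check partial hits for drug atoms mapped into new groups.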